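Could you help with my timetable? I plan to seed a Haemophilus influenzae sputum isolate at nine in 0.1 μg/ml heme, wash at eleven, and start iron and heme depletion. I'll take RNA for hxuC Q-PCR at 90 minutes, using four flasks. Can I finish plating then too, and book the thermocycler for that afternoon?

Your timetable ends observation as soon as you sample, so being alive is your only evidence that the cells are fit. Time spent in lean conditions can change cells long before it kills them. Rat insulin-producing cells, for unknown reasons, can stop dividing in response to glucocorticoids within a serum-free week while remaining viable.

Your low-heme seed could similarly leave normal counts alongside unreliable RNA, obscuring hxuC induction. In sensitive strains, Q-PCR can fail even on samples from the peak, and the later fall may be small.

Keep plating half-hourly to 150 minutes, and postpone the booking until you have read those plates. A reproducible decline makes your 90-minute RNA suspect as well. In that event, repeat with about 2 μg/ml seed heme, and check that counts hold and independent cultures give similar yields.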